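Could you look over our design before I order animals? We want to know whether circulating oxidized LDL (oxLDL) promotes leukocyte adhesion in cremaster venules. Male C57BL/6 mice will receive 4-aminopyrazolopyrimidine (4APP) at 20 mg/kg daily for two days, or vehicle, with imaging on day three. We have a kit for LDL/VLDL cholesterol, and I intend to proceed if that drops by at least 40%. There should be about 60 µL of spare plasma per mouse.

A cholesterol cutoff is the customary check, but your mice could pass it with their oxLDL intact. Oxidation continues during treatment, and half as much LDL, oxidized about twice as heavily, delivers roughly the original exposure. Unchanged adhesion would then tell you nothing about oxLDL.

Run a pilot first, protecting the plasma immediately with EDTA and antioxidants. Dot equal volumes beside native and oxidized LDL standards, and probe for oxidized phospholipids with E06 and for particles with anti-apoB. Replace your 40% rule with a drop in oxLDL per mL larger than assay imprecision and vehicle scatter. Report E06/apoB separately, as it can climb while the total stays flat. To cross-check, measure hydroperoxides per unit of protein in gel-filtered LDL and multiply by LDL concentration, both relative to vehicle.

If oxLDL persists, curb oxidation as well by using Nox2-deficient mice, comparing drug with vehicle within each genotype. Should adhesion fall, confirm that oxLDL restores it and apoB-matched native LDL does not.

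Support for the offset is limited and does not cover vascular function, so let your pilot decide.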